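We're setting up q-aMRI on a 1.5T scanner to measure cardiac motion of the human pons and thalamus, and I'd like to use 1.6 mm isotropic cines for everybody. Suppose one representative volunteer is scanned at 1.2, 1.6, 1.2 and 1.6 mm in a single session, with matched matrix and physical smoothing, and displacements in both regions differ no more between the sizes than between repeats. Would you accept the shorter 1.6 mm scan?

Your two resolutions agree as closely as your repeats do, and that is the comparison that counts. In 3T balanced steady-state free precession brain cines, q-aMRI displacements rise with voxels coarser than about 1.8 mm, while maps look consistent from 1.2 to 1.8 mm. A different scanner calls for a local check, and your alternating scans supply it. Any voxel-size effect in your pons and thalamus measurements lies within repeat variability.

Keep the processing constant, report apparent displacement, and go ahead with 1.6 mm for all participants.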